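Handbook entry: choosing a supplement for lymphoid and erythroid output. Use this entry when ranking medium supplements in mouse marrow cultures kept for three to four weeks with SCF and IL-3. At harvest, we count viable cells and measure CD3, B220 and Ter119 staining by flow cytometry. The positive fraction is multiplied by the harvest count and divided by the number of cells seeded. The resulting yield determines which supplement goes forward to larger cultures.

The ranking is only as good as the positive gate. Mast cells take over older cultures and pick up antibodies regardless of specificity. Against a fluorescence-minus-one (FMO) gate, a supplement that merely favors mast cells can look like the best source of lymphoid or erythroid cells.

1. Stain FcεRIα separately, and include CD11b and Gr-1. This distinguishes mast cells from progenitors and reveals myeloid growth.
2. Prepare a full stain, an FMO and an isotype tube for every supplement and harvest date, because mast cell content varies. In the isotype tube, substitute controls of identical isotype, fluorochrome and concentration for the lineage antibodies, and keep everything else. Only this control shows the unwanted binding.
3. Pretreat all three with heparin plus Fc block, since Fc block alone may fail. Use the least heparin that, on titration, moves isotype signal close to the FMO and preserves fresh marrow staining. Leave heparin out of one additional isotype tube to see its effect.
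4. **Set the gate above the dim cells in the treated isotype tube**, for instance at percentile 99.5. This step protects the ranking most, so gate on isotypes even when you have no heparin. Use the FMO only where the two agree.
5. At the FMO boundary, calculate isotype percent positive minus FMO percent positive to size the artifact. Expect mostly FcεRIα-positive events that heparin reduces. Anything else points to dead cells, too much antibody or faulty compensation.
6. Verify that real positives in fresh marrow pass the gate, and test other dim channels with their own isotypes. The percentile and titration are suggestions based on limited, qualitative evidence.
7. Record FcεRIα-positive and FcεRIα-negative lineage-negative cells separately, so that mast cell expansion stays visible.
8. Calculate yield as positive fraction × viable harvest ÷ cells seeded. This gate leaves about 0.5% background, so do not rank supplements on fractions near that level.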